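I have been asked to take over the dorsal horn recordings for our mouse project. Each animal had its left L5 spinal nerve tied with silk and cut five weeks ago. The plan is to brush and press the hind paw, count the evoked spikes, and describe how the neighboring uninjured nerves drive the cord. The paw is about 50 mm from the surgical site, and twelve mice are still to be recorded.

Five weeks is a long time to leave a cut nerve. In rats, L5 axons can grow around the knot, conduct from the sciatic nerve by two weeks and reach the paw by three to four. Borrowing the upper rat growth rate gives 50 mm ÷ 4 mm/day, or roughly 13 days. I cannot assume mice behave alike, but I must check before calling this input uninjured.

I will look beneath the ligature with a dissecting microscope, since a new strand can be translucent and the knot perfectly intact. Then I will record paw responses, free the stump, cut it and all regrowth at the original site, and record again. That second set represents spared input. I need both because cutting can also silence spontaneous L5 firing and shift dorsal horn excitability.

Finally, I will cut the L5 dorsal root centrally and sample fine filaments across most of it while stimulating the sciatic nerve. None should respond. This destroys the root, so it comes last. Separate mice without the second cut will show whether L5 reconnects in our hands.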